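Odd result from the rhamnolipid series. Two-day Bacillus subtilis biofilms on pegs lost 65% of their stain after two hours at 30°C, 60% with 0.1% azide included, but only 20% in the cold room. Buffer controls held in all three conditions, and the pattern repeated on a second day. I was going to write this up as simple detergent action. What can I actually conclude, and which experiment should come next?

You can conclude that removal is temperature dependent, but not that it is independent of metabolism, because 0.1% azide may be far too little to silence a biofilm. Detergent action is still my best bet, but these data don't establish it, and the next experiment should be rhamnolipid on killed biofilms at both temperatures.

The likeliest explanation is that cold weakens the physical process. It slows diffusion, stiffens membranes and matrix, and can change rhamnolipid solubility and aggregation. Check your chilled solution for haze and measure its pH cold, especially if you use Tris, because rhamnolipid behavior is sensitive to pH.

The second possibility is autolysis. B. subtilis readily digests its own wall after surfactant exposure or energy loss, using existing enzymes that work in azide but slow down in the cold. The third is an active response that azide failed to block. Silencing an established biofilm can take several percent azide for a couple of hours, though B. subtilis needs its own titration.

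Prepare live pegs, pegs heated in buffer at 80°C for 20 to 30 minutes, and pegs given about 50 µM CCCP for 30 minutes before and during treatment. Expose each to rhamnolipid or matched vehicle for two hours at 30°C and 4°C, with solutions already at temperature. Use at least six pegs per condition on three days, and calculate loss against each pretreatment's own control, since CCCP can itself trigger lysis. Verify inhibition with an ATP assay, including some azide pegs. Plate counts will mislead you because spores survive heating.

If ATP persists under azide and you want to keep that control, titrate 0.5 to 10% (w/v) with a two-hour pretreatment. Retest at the lowest dose that keeps ATP down, with azide-only, equimolar NaCl and washout controls. Azide is highly toxic, so weigh it in a hood and rinse it out before acid destaining.

If heated biofilms still lose about 65% warm and 20% cold, you have good evidence for physical removal. If heat protects but CCCP doesn't, suspect autolysins or other existing enzymes, and look for lysed cells in the released material by phase contrast. If both protect, active dispersal becomes plausible. Heat can also alter the matrix, so confirm any protection with an autolysin mutant such as lytC lytD.

For now, I'd write that "rhamnolipid removed biofilm biomass in a temperature-dependent manner that was largely unaffected by 0.1% azide, although metabolic inhibition was not verified."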